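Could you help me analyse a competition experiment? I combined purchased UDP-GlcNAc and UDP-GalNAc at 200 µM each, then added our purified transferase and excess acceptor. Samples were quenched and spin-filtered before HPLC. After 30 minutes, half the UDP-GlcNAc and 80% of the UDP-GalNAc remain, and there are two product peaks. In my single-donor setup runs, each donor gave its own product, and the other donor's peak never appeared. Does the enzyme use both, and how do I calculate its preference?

Yes, it uses both, and the ordinary competition analysis applies. Falling peaks can mislead when a mixture is made with an epimerase, because activity that survives filtration can funnel every isomer into the one being consumed. You mixed purchased compounds, so there was no epimerase to carry over. Your setup runs also show that neither the buffer nor the transferase preparation interconverts them. Go ahead as follows.

1. Convert peak areas to concentrations with standards, and assign the two products from your single-donor runs.

2. Compare each donor with the usual blank lacking transferase. Sugar nucleotides can degrade, and that loss should not count as transfer. If it is substantial, shorten the incubation.

3. Confirm that the loss of each donor matches the gain in its product, and that the UDP released matches their sum.

4. Calculate the fraction of each donor remaining, f, by dividing its concentration by its starting concentration.

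5. Obtain the preference from (kcat/Km for A)/(kcat/Km for B) = ln(fA)/ln(fB). With UDP-GlcNAc as A, your figures give ln(0.5)/ln(0.8), or about 3.1, provided loss in the blank is negligible. The logarithms allow for the preferred donor becoming scarcer as the reaction proceeds.

6. For a firmer estimate, take several time points and plot ln(fA) against ln(fB). The points should lie on a straight line through the origin, with the ratio as its slope. Avoid samples in which a donor has barely changed or is almost gone, because integration errors matter most there. Repeat the reaction independently to estimate the uncertainty.

You can then report that both donors are substrates, with a roughly threefold preference for UDP-GlcNAc if the repeats agree. State the acceptor and its concentration alongside that ratio. Individual kcat and Km values would need separate initial-rate measurements, but your present design answers the question you asked.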